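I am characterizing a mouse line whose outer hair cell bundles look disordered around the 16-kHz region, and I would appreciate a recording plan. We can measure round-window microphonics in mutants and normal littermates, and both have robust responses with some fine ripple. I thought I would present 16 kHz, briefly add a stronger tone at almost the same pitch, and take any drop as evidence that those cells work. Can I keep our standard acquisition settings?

A quick run could label healthy cells as nonfunctional, because even normal littermates may show no drop above noise. Tones that close target cells whose out-of-phase currents mostly cancel. For scale, their net contribution in a chinchilla at 4 kHz is some 18 dB under the full microphonic, ripple notwithstanding. With the stronger tone about an octave above the probe, the affected currents reinforce each other and the gap narrows to around 8 dB.

The stronger tone sets the location, so hold it at 16 kHz and lower your probe to 7.6 kHz. Begin at 55 and 30 dB SPL respectively, using separate drivers. From the complex Fourier coefficients at 7.6 kHz, calculate probe alone minus probe with suppressor.

Transfer to mice is unproven, so start with normal animals. Measure the gap D in decibels and increase averaging by a factor of 2 × 10^(D/10). Halve the difference between duplicate runs to estimate noise, and look for a 6-dB margin and agreement within 5 dB.

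Then move both tones together across the region, keeping their ratio, and compare genotypes along a suppressor-frequency axis.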